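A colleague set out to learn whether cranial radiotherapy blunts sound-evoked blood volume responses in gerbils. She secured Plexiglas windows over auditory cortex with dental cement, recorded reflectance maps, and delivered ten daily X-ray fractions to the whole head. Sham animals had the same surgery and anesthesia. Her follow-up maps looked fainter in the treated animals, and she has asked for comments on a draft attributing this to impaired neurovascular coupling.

The windows were already attached when the beam passed through. X-rays can degrade cemented Plexiglas assemblies, and the resulting optics could wash out these maps. Neither the earlier recordings nor unexposed sham windows capture that change.

She should irradiate new gerbils before implantation and, forgoing baselines, compare them with an unirradiated cohort matched for animal and window age. Vascular injury remains possible, but these maps cannot establish it. Support for the optical effect is preliminary and comes from mice, so she should also inspect her raw reflectance and vessel edges for deterioration.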